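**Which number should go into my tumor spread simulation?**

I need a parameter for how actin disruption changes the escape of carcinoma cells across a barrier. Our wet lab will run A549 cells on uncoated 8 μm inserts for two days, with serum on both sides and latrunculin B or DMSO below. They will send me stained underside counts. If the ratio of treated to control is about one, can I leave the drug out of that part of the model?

Not on that ratio. In this setup, A549 cells cross and fall into the lower well. Latrunculin B increases the floor count, and the underside can stay level meanwhile, so your model could omit a real effect.

Ask the lab to save the plates, remove the medium, fix with 70% ethanol, wash twice with PBS, and count eight random floor fields at 100×. Get both counts for each group from three independent experiments. Keep the drug term, give your model a floor compartment that allows growth and death, and fit it to both counts.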